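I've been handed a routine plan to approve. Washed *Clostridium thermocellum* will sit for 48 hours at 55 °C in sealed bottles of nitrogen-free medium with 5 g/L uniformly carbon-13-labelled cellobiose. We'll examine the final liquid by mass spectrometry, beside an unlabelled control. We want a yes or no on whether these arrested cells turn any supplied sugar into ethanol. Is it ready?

Most colleagues would ask about ethanol from stored glycogen, but the label distinguishes that source.

What catches my eye is that we remove a nutrient and still expect metabolism to continue. Cells with ample fuel can underperform for lack of something else. Here I do expect fermentation to fade after about 24 hours, leaving roughly half the cellobiose, possibly because enzymes of glycolysis need ammonium.

Could that mislead us? It would if we were reporting sustained rate or extent of conversion. But ethanol made on the first day stays in a sealed bottle, and fermenting even half this sugar should give plenty to detect. A second-day stall cannot turn that yes into a no.

I'll approve the nitrogen-free plan unchanged, and we'll report whether labelled ethanol is present.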